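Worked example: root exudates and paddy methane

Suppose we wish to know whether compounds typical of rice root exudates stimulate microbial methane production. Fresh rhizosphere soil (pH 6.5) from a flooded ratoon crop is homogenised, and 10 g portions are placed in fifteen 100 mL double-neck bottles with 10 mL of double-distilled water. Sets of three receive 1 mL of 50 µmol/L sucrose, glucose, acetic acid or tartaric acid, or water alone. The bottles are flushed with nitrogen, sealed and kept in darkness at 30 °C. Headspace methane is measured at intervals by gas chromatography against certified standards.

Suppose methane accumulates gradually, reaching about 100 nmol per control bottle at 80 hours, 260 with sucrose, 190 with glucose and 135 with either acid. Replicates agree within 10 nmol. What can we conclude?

If microbial stimulation were the wrong explanation, the likeliest hidden step would be the additions releasing methane already held in the soil. Water controls and certified standards would not reveal that. Yet each bottle receives only 50 nmol of compound, giving roughly 3–5 µmol/L in the slurry. This is far too little to shift the pH of 10 g of buffered soil, dissolve appreciable carbonate or salt out gas. Homogenising and flushing also remove much of the stored methane, and neutral sugars should not displace more than acids. Chemical conversion to methane in darkness at 30 °C is similarly implausible.

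A second possibility is that the doses are too small to account for the extra gas. Complete methanogenic conversion would yield at most about 300 nmol from sucrose, 150 from glucose, 50 from acetic acid and 63 from tartaric acid. The observed excesses are 160, 90, 35 and 35 nmol, all well beyond the replicate spread and about 53–70% of those ceilings. Such yields are reasonable when some substrate goes to biomass or competing electron acceptors. The gradual accumulation also fits metabolism.

All four compounds therefore stimulate microbial methane production in this slurry, most simply by serving as substrates, directly or after fermentation. The order of sucrose, glucose and then the acids largely reflects the electrons supplied per molecule, so it shows no special potency of sucrose. Proving that the added carbon itself became methane would require an isotope label, and the size of the effect in a paddy remains a separate question.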